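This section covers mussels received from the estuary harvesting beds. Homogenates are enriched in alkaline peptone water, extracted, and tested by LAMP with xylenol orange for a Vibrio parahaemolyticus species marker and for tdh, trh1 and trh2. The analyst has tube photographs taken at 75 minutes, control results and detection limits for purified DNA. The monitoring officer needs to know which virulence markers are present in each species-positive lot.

1. **Validate every target in mussels.** Spike target-free portions in replicate with tenfold steps from 1 to 10,000 CFU, then enrich and extract normally. Purified DNA can conceal a loss affecting just one primer set.
2. **Compare colour, a gel of those tubes, and qPCR on the extracts.** Weak reactions can produce a ladder without reaching the pH, below 6.7, that gives yellow. Open tubes away from setup to prevent carryover.
3. **Flag targets with poorer colour limits.** Try 90 minutes and 0.03–0.12 mM dye on weak positives, because slow reactions and excess dye can hide product. Revalidate with negative controls, since improvement is uncertain.
4. **Retest flagged or unvalidated negatives in species-positive lots.** Use qPCR or buffered LAMP, because a blank gel is less conclusive. Yellow species and control tubes cannot vouch for these reactions.
5. **Label any that were not retested "not detected by colour, unconfirmed".** This prevents false reassurance. Targets that match qPCR in mussels need no routine confirmation.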